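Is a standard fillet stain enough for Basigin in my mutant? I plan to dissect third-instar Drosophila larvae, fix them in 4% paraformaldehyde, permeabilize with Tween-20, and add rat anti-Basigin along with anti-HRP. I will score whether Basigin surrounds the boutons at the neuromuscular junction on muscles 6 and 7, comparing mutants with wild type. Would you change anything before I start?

Your protocol suits this job. The time to worry about that antibody is when you are looking at the larval epidermis. There, paraformaldehyde fixation before the primary can leave Basigin undetectable, even while junctions and sensory neurons in the same fillet stain. People who need the epidermal pattern therefore put the antibody on live fillets for 15 minutes and fix afterward.

You are scoring neuromuscular junctions, where fixing first works. Your wild-type junctions are also a valid positive control, because they are the very structure you will examine in the mutant. If the epidermis underneath looks blank, draw no conclusion about its Basigin, but don't take that as a failed stain either.

Process both genotypes together, include a fillet without primary antibody, and use the anti-HRP channel to find the boutons so that Basigin brightness doesn't influence which ones you pick. Keep the imaging settings constant. Go ahead and fix for the usual 18 minutes at room temperature, then permeabilize and stain as you planned.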